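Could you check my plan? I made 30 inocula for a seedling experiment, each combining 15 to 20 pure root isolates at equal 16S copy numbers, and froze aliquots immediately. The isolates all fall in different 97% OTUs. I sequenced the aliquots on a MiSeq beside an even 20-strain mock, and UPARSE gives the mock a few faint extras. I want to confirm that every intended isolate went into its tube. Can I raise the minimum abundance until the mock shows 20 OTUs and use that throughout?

A hasty count of the raw table would mistake those faint extras for isolates, so go ahead. Tuning a cutoff on an even mock causes trouble when the other samples contain many real, rare organisms, as soil or faeces do. Your inocula were mixed evenly and frozen at once, so every intended member should be about as abundant as the mock's. Choose the lowest per-sample percentage that clears the extras, confirm that the 20 survivors match the mock's references, and apply it to each inoculum. Then compare the remaining OTUs with your recipes.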